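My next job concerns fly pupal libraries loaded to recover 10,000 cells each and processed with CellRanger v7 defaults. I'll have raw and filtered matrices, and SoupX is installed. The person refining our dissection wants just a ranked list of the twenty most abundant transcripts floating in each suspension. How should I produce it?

I'd be relying on an automatic division between samples and blanks while measuring background. That matters when the background fraction is estimated within the supposed samples, because stray blanks can push it up. CellRanger can overcall, and the surplus low-UMI barcodes can inflate SoupX's contamination fraction severalfold, probably because many are empty. Good cells then lose real counts.

For that to hurt me, though, my answer would have to use the fraction or the corrected counts. This list needs only the soup's composition. SoupX takes that from nearly empty droplets in the raw matrix, selected by UMI count, and those stay the same however many cells are called.

I'll load each library's default output with `load10X`, sort its `soupProfile` by estimated share, and send the top twenty genes.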